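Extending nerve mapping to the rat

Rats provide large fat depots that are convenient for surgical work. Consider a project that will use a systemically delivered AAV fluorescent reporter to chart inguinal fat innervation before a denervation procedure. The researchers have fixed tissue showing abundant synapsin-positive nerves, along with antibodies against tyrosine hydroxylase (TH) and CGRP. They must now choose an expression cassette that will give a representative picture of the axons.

Synapsin staining is no reason to choose hSyn1. In mouse inguinal fat, that promoter, delivered systemically in AAV9, can miss TH and CGRP axons, and anti-GFP fails to reveal them. Begin instead with EF1α, which in mice marks both with less off-target fluorescence than CAG, and rely on counterstaining for identity.

Even the mouse findings are inconsistent across laboratories, and they may not extend to rats. In a few animals, therefore, co-stain for the reporter and both markers, and calculate each class's labelled fraction. Accept some background to obtain good coverage.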